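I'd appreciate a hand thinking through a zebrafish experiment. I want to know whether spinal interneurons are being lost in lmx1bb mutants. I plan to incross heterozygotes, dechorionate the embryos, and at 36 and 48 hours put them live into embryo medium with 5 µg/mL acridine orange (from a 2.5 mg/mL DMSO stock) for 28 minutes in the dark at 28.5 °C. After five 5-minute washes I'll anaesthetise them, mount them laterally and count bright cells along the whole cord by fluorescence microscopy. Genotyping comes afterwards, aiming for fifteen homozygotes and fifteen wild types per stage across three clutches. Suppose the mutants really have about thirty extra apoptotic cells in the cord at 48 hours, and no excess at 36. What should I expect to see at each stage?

Let's start with what makes a bright spot. Acridine orange enters live embryos and highlights dying cells and their acidified, engulfed remains. We therefore get a snapshot of corpses present at that moment, including those from normal developmental death. Our stock is diluted 500-fold, leaving 0.2% DMSO for under half an hour, which is too mild to add appreciable death.

Could we miss thirty extra cells? By 48 hours, melanophores cover parts of the trunk, and in a lateral mount we look through muscle. But the embryo is thin, the dye reaches the cord under these conditions, and much of the cord is visible between the pigment stripes. Some corpses will be obscured or clustered inside one phagocyte, but we'd have to lose most of them to erase the difference. If we focus through the cord's depth, a modest undercount is much likelier.

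Could other bright cells swamp the difference? Rohon-Beard sensory neurons normally die in the dorsal cord over this period, and dying skin cells can overlie it. We can exclude skin by focal plane, while normal neuronal death contributes to both genotypes. Even if we allow a rough standard deviation of fifteen cells per embryo, fifteen embryos per group gives a standard error on the difference of about five and a half, well below thirty.

So at 36 hours we should see scattered bright cells in both genotypes, with similar, overlapping counts. At 48 hours we should see a clear excess in homozygotes, approaching thirty cells per cord above their wild-type siblings, though probably somewhat fewer. The plan should detect that as it stands. We could conclude that cell death in the mutant cord is elevated by 48 hours, while identifying the dying cells as interneurons would take a cell-type marker.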